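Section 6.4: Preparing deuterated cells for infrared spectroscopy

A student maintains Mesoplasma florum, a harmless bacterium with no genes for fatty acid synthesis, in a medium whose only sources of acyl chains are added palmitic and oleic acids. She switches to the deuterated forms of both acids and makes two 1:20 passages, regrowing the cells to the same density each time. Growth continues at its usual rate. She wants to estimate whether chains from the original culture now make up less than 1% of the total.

Dilution arithmetic can overstate replacement when cells have a way to replenish their original chains. That possibility exists in Bacillus subtilis treated with cerulenin, where the synthetic enzymes are present and merely inhibited. Clearance and adaptation there can take five to eight 1:20 passages, so the endpoint must be found by GC/MS at each passage, alongside an inhibitor control without fatty acids.

This student's organism has no such pathway. Every chain added to its membrane comes from the medium, and the only chains from the old culture are those carried over with the inoculum. The ordinary calculation therefore applies.

After n passages at dilution factor D, with regrowth to equal density, the inherited fraction is D^(-n). Here it is 1/400, or 0.25%. Unused fatty acids in the transferred medium are diluted by the same factor, so the estimate remains comfortably below 1%.

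She can harvest now and record her spectra. When stating the overall deuterium content, she should also allow for the isotopic purity of the purchased acids, which further passages cannot improve.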